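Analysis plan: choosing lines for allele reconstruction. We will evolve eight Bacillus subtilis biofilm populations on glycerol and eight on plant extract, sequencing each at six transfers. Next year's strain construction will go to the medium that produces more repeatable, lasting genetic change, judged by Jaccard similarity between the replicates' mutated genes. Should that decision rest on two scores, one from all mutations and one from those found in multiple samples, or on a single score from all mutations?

We will use both scores. Jaccard similarity is J = |A∩B| / |A∪B|, so a gene hit fleetingly in one population enlarges the union and adds nothing to the intersection. In Bacillus velezensis pellicles, removing such single-sample mutations raises J in monocultures and cocultures and leaves their difference nonsignificant. A pooled score could likewise misdirect our construction work.

After excluding ancestral and synonymous variants and those below 5% cumulative frequency, we will build each population's gene set from all remaining mutations, then from those detected at least twice, whether fixed or fluctuating. For each version, we will calculate the gap in mean J and test it by permuting medium labels among whole populations. We will check transient-only genes against medium, depth and batch, and try restoring high-frequency mutations first seen in the last sample.

Both gaps will be reported. A collapse towards zero will mean the ranking depended on transients, while a similar gap that loses significance will suggest lower precision. We will favour a medium for repeatability only if the persistent sets support it. Otherwise, we will divide construction between them.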